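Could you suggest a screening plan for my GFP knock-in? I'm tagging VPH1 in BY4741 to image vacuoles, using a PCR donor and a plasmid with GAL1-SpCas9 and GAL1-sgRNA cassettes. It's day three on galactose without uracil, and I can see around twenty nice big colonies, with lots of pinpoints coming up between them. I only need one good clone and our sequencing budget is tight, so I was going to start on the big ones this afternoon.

Give the plates another day or two at 30°C, then pick the colonies that are now pinpoints. Your two cassettes repeat the GAL1 promoter, which lets the plasmid recombine. The fast growers have probably lost editing function that way and kept the marker, so starting with them would enrich for untagged cells.

1. Restreak eight to twelve small colonies that stand well apart, labeling them by size first. If nobody has tested this vector, add several big ones, because the gap between the classes needs measuring for each construct.
2. Look for the GFP insertion using primers that bind outside the homology arms. Spend your sequencing money only on clean positives.
3. If you need another round, take the positive fraction among the small colonies as p and screen ln(0.05)/ln(1 − p), rounded up. At p = 0.3, nine colonies give you a 95% chance of at least one.
4. Drop the plasmid and check growth against BY4741. If the clone remains sluggish, suspect a petite or a disruptive tag before you begin imaging.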